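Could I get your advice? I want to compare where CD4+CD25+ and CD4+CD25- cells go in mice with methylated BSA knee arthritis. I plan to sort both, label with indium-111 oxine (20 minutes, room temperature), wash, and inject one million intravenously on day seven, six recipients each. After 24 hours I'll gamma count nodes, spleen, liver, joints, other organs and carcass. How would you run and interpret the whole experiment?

Let's begin with what the counter sees, which is indium, whether or not a living cell still holds it. Oxine carries it into cells, where it binds proteins and mostly stays for a day. Released indium binds transferrin, while dead cells go mainly to liver and spleen. Could that mimic homing? If, roughly, one subset lost an extra tenth of its label and a knee collected 1% of that, we would gain 0.1% of the dose there. That matters for a very small joint difference, but it is unlikely to explain substantial differences in nodes, which lymphocytes enter actively. An inflamed knee also holds extra plasma, but that background should be similar in both groups.

We would sort both subsets from the same donors, check purity, and label them side by side in protein-free buffer at the same low activity per cell, since lymphocytes are radiosensitive. After washing, we would confirm viability and cell-bound activity, then culture an aliquot overnight to compare retention. We would match recipients for knee swelling, retain dose standards, and count the emptied syringes.

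At 24 hours we would collect blood, both knees, draining and opposite nodes separately, other nodes, spleen, liver, lungs, kidneys, gut and carcass. Counting the tail separately reveals failed injections. We would correct for background and the 2.8-day half-life, count small tissues for longer, and report each organ as a percentage of recovered activity, alongside total recovery.

The design is sound for comparing 24-hour distribution. We would expect most label in spleen and liver, with the largely naive CD25-negative cells favouring nodes and the CD25-positive cells showing relatively more in liver and probably the arthritic knee. Joint counts will be small, so we would judge them against the opposite knee and plasma activity. We would read node and joint differences as cell accumulation, and liver counts as a mixture of migration and clearance.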